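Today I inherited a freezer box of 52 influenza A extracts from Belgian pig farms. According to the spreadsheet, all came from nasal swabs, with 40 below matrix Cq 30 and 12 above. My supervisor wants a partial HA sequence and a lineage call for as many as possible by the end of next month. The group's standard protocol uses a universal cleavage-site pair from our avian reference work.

Most people would run the standard pair on everything and expect to lose only the weak extracts. I could lose more than four fifths that way, strong ones included. Those primers earned their reputation on bird viruses, and a good matrix Cq tells me nothing about their fit to swine HA. A more degenerate pair would still be a compromise across divergent targets.

So I will start with four recent regional alignments: pandemic H1, avian-like H1, human-like H1 and H3. Each gets its own pair, with snug 3′ ends and few ambiguous bases, bracketing the cleavage site in a 180–230 base product. All eight primers go into one RT-PCR at 0.2 µM apiece. I will gel-purify the bands, sequence them and match them to references.

For planning, nine tenths of the stronger extracts plus a sixth of the weaker ones makes about 38 calls. Those fractions are poorly established, and mismatch is only the probable explanation, so I will pilot all four lineages before promising anything. Any strong extract that fails HA but amplifies another segment sends me back to the alignments.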